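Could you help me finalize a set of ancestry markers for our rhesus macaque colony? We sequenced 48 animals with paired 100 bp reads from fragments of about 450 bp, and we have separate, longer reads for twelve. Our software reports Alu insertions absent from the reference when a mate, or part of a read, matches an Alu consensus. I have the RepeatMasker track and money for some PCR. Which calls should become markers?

Build two masks, because a small pad around reference Alus leaves two sources of false markers.

First, select the 7SLRNA annotations, add 200 bp on each side, and drop every candidate inside. Alu descends from 7SL RNA, so these loci yield matching reads in macaques too. RepeatMasker classes them as srpRNA, so selecting SINE/Alu misses them.

Second, pad all reference Alus by one fragment length per side, starting with an upper percentile of your measured sizes. Ordinary pairs of unusual length can reach into these Alus and suggest insertions hundreds of bases away. Apply this mask to calls supported only by pairs, and require two fragments on each side of the survivors. Exempt uniquely anchored long split reads, which do not depend on fragment length. Leave unrelated repeats unmasked.

Neither width is proven optimal. For each evidence type, plot call density against distance to each annotation class, and pad until the excess disappears while counting known insertions lost. Then run PCR on random calls from each method, and test apparent gene disruptions separately.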